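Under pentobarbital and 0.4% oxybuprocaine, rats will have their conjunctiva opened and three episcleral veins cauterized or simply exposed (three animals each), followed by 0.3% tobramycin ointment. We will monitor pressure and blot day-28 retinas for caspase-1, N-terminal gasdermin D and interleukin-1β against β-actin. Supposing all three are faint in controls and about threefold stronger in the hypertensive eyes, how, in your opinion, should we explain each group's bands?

The controls are sham-operated, with their veins exposed but left open. This matters because cutting the conjunctiva causes inflammation, and one could ask whether the surgery or medication raises these proteins. To explain a threefold difference, however, those steps would have to act much more strongly in one group, and both receive the same anaesthetic, drops, dissection and ointment. The surface wound should also heal in roughly one to two weeks, well before the retinas are collected. The shared procedure therefore does not account for the increase.

The faint control bands are best read as low baseline expression and processing, as expected in a retina at normal pressure. The stronger bands, normalized to β-actin, indicate increased inflammasome signalling in response to cautery-induced ocular hypertension. Active caspase-1 matures interleukin-1β and cleaves gasdermin D, releasing the N-terminal fragment that forms membrane pores, so the rise in that fragment points to activation of the pathway. With three rats per group, the threefold figure is approximate, but the pattern supports increased pyroptotic signalling in the hypertensive retinas.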